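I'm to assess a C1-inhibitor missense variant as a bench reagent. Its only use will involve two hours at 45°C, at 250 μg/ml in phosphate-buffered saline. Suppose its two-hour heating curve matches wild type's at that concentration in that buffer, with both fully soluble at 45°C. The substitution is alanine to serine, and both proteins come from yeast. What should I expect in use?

People often worry about new disulphide-linked dimers, but this substitution adds no cysteine. I do notice that I'd be trusting a negative from a very simple medium. Such results mislead when real use brings a pressure that the test left out. A C1-inhibitor variant can look normal in buffer yet prove less stable in 30% Ficoll, probably because crowding of the kind found in cells promotes aggregation.

For that to spoil my prediction, though, the reagent would have to meet a crowded solution, and it never will. Its working buffer, concentration and heating time are the ones in the assay.

I expect it to stay as soluble as wild type. I'll run the ordinary buffer-only comparison in triplicate, spin at 10,000 × g for 20 minutes, and read the supernatants by ELISA against their 4°C controls.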